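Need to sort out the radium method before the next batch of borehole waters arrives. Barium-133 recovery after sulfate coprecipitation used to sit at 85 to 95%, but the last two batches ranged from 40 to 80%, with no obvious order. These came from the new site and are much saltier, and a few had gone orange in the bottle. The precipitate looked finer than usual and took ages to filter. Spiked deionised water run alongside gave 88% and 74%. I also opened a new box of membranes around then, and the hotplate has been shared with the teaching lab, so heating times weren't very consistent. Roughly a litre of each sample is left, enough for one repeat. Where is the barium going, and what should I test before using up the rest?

My best bet is that fine barium sulfate is passing through the filter. The 74% in deionised water shows that the samples can't be the whole explanation. I'd consider these causes, in order.

- Inconsistent heating is leaving the crystals small, which also explains the slow filtering. Add the sulfate slowly to the stirred, nearly boiling solution, keep it hot for 30 to 60 minutes, and cool for a fixed time, ideally overnight. If you need fine crystals for alpha spectrometry, keep your method's timings and use 0.1 µm membranes.
- The new membranes may be different or sealing badly. Check pore size, material and seating against the old ones.
- The new water may be adding to the loss. Salt raises barium sulfate's solubility, calcium and strontium add solids, and the orange is almost certainly iron, which clogs filters. Dilute the sample and keep it acidic, with sulfate in excess.

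First, count the Ba-133 in any saved filtrate, beaker rinses and filters, allowing for geometry. Pass the filtrate through a 0.1 µm membrane. Activity caught there means escaped fines, while activity still in solution means incomplete precipitation. If nothing is missing from the filters' share by difference, suspect counting geometry or absorption in a thick deposit.

Then run duplicate spiked deionised waters with controlled and shortened heating, on both old and new membranes if you can. Repeat the best combination on a mock brine with iron, matched to the site. Once that gives 85% consistently, try 100 mL of a real sample.

Before taking any, acidify the orange samples in their original bottles to below pH 2 with nitric acid and let the iron redissolve, warming if needed. Iron deposits can hold radium, a loss that tracer added later won't reveal.

If the brine still fails, preconcentrate on manganese dioxide. Keep every filtrate during the repeat, so you can recover anything that escapes.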